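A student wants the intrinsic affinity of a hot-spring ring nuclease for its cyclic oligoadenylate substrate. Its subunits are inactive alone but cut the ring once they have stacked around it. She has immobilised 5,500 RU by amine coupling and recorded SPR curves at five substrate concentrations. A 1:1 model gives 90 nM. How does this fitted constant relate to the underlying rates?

At 5,500 RU, neighbouring subunits may assemble and cleave. Bound substrate then exits by dissociation, at koff, or turnover, at f × kcat, where f is the fraction in active oligomers. Assuming rapid product release, these rates add:

KD,app ≈ (koff + f × kcat)/kon = KD × (1 + f × kcat/koff).

A small koff therefore permits inflation by tens of fold, although stacking might suggest tightening. Separating subunits sends f towards zero. She should reduce loading until KD plateaus, then check that a non-cleavable analogue, whose kcat is zero, gives that value at every density.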